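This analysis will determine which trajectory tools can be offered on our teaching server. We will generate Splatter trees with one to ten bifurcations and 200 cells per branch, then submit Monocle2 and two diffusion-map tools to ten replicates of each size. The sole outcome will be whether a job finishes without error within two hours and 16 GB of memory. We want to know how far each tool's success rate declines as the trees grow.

We will analyse every tree size and attribute failed jobs to the implementation.

Splatter needs extra care when tools are ranked by pseudotime accuracy. With mostly default count settings, its embedded branches often pass near earlier segments, and Monocle2 orders cells less accurately as those short-circuits accumulate, while diffusion maps hold up. An accuracy ranking can then change on another simulator. Our outcome, however, is completion within fixed resources. A tool given a valid count matrix should finish wherever the branches lie, so a crash or timeout counts against it. This question requires neither a second simulator nor measurements of branch separation.

All tools will receive identical matrices on identical hardware, with versions and settings recorded. At each bifurcation count, we will divide completed jobs by submitted jobs and list crashes, memory failures and timeouts separately. Large trees will remain in the main results, and conclusions will concern reliability on this server.

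We will offer each tool up to the largest size at which it completes all replicates at that size and below.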